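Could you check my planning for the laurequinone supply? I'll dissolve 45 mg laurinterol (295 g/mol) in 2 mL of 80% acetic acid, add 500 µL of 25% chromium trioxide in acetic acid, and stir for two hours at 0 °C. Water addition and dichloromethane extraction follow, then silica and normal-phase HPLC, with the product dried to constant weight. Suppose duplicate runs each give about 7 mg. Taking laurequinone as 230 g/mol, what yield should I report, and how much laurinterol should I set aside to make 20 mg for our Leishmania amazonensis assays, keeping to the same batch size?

Let's start with the molecular weights, because the product is lighter than the starting material despite being oxidised. Laurinterol is a bromophenol, C15H19BrO, and forming the para-quinone, C15H18O2, removes its bromine. So 295 and 230 g/mol are consistent, and we have a one-to-one conversion. Our 45 mg is 0.153 mmol, which could give at most 35.1 mg of laurequinone.

Could we be short of oxidant? Taking 25% as weight per volume, we add about 125 mg of chromium trioxide, or 1.25 mmol. That is roughly eight equivalents, so there is plenty. The excess may destroy some material through overoxidation, but any such loss is already included in the isolated 7 mg. Because we are repeating the same batch size, we are not introducing new cooling or mixing problems.

Next we should ask whether the 7 mg is really product. Retained solvent or chromium residues would have to contribute about a milligram to move the yield by three percentage points. After extraction, silica, HPLC and drying to constant weight, that is unlikely, and the agreement between duplicates gives us a reasonable basis for planning.

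We can therefore report an isolated yield of about 20%, from 7 mg divided by 35.1 mg. Making 20 mg takes about 129 mg of laurinterol by proportion, which rounds up to three 45 mg batches. So we set aside 135 mg and expect about 21 mg of laurequinone. That leaves only about 1 mg spare, so if 20 mg is a firm minimum after characterisation and transfers, we could hold another 45 mg in reserve for a fourth run.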